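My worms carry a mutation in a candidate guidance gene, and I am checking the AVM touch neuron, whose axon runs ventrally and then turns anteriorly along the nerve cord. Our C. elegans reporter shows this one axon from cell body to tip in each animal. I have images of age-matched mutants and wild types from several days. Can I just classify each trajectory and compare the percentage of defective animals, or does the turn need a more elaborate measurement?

Go ahead and classify the trajectories, then compare the proportions. Extra measurement is needed when many axons are labeled together, because those that complete a turn can make the tract look normal while others stop there unnoticed. In that setting, dividing the greatest width after the turn by the width at the turn helps expose the loss. You see one axon per animal, all the way to its tip, so a stopped axon has no successful neighbors to disguise it.

Define your categories before scoring. Reasonable ones are normal, misdirected before reaching the cord, stopped at the turn, turned posteriorly, and ended short after turning. Use wild types to set the landmark for a normal ending. Score blind to genotype, assigning each animal to the first error along its axon.

Report counts and the proportion defective, with confidence intervals. Compare genotypes with Fisher's exact test, or use a test stratified by day if the days differ. Show the individual categories too, so that readers can see what kind of error the mutation causes.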